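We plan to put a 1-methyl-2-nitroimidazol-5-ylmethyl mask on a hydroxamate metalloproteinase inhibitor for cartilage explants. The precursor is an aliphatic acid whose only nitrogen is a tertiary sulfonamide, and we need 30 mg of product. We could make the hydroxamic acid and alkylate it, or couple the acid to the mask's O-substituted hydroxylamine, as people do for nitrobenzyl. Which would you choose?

Most people would fear alkylating a nitrogen elsewhere in the drug, but your sulfonamide has no NH to compete.

I'd look harder at the reagent that each route obliges you to make. When a method is borrowed from an analogue, the replacement intermediate may have a very different lifetime, however familiar it looks. Your second option needs the nitroimidazolylmethyl hydroxylamine, which is unstable enough to have made that route impractical for cinnamic drugs. The cause is unknown, but you would be preparing the identical reagent. Its promise of clean O-attachment could cost you most of your material.

Take the first option. Stir the hydroxamic acid with sodium hydride in dry DMF at −5 °C for 20 minutes, add the chloromethyl nitroimidazole, and leave it for 18 hours at room temperature. Keep it small and never heat it, as this mixture can run away, and handle the chloride as a potent alkylator. The 70–85% yield on a protected cinnamic scaffold is only a guide for yours. Pilot with 1.0–1.1 equivalents each of base and chloride, looking for a gain of 139 Da and an oxygen-bound methylene by carbon NMR.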